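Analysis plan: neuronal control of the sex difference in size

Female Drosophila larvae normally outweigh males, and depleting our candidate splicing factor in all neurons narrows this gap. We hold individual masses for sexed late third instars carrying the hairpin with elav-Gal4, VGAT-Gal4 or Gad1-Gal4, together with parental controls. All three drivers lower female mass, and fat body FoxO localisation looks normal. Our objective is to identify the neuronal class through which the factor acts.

Agreement between VGAT-Gal4 and Gad1-Gal4 will not count as replication. Their larval patterns differ, both include GABA-negative cells, and VGAT-Gal4 alone covers the insulin-producing cells (IPCs). These remain candidates despite the FoxO result, since their influence on growth may bypass insulin-like peptides.

We will first compare reporter expression with Ilp2 and GABA staining at the onset of growth divergence, and add an Ilp2-Gal4 knockdown.

Within each sex, we will calculate the VGAT-Gal4 deficit as matched control mass minus knockdown mass. The primary comparison will be this deficit with and without Ilp2-LexA plus LexAop-Gal80, which should shield IPCs from knockdown. An abolished deficit will implicate IPCs, a reduced one will suggest multiple sites, and an unchanged one will indicate other cells.

Because shielding is not established for VGAT-Gal4, we will stain IPCs for restored protein before interpreting any remaining deficit. Should Ilp2-Gal4 and Gad1-Gal4 each give partial effects, we will compare their combination with elav-Gal4.

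We will reserve the term "GABAergic" for an intersectional result backed by GABA staining.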